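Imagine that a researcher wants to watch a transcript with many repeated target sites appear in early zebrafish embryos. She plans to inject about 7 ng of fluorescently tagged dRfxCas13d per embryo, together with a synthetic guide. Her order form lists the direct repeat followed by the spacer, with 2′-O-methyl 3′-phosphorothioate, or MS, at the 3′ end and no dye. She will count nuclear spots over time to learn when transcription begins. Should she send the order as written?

The usual approach is to put a modification on a convenient end of the guide, often the 3′ end, and its flaw is that the convenient end may be the direct repeat. Recall when that causes trouble. A dPspCas13b guide has its spacer at the 5′ end and its repeat at the 3′ end. Put Cy3 on that repeat, and RNA labeling in zebrafish embryos is abolished. Put it on the spacer end, and the guide works well.

Now read this researcher's form. Her protein is dRfxCas13d, whose guides run in the opposite direction, with the repeat first and the spacer last. Her 3′ MS is on the spacer, and her repeat is native. This design labels RNA in zebrafish embryos. Moving the MS to the 5′ end, in imitation of dPspCas13b, would put it on the very part she has sensibly left alone. Nor should she fall back on an unmodified transcribed guide, with which this protein can miss an RNA that it labels with a spacer-modified synthetic one.

So she proceeds in the ordinary way. First, she picks several spacers against the repeated sites, because efficiency varies from one spacer to another. Second, she orders each as a synthetic guide with MS at the 3′ end. Third, she mixes each guide with the protein and injects at the one-cell stage, keeping the guide dose the same across spacers. Her 7 ng of protein is right, since dRfxCas13d needs more than the 0.9 ng used for dPspCas13b. Fourth, she compares signal-to-noise in the protein's fluorescence channel and confirms by single-molecule FISH that the spots are her transcript. Finally, she takes the best spacer into her time course.

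She is adding no dye and is using a chemistry that works for this protein in this animal, so she needs no extra comparison of guide ends. She should send the order as written.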